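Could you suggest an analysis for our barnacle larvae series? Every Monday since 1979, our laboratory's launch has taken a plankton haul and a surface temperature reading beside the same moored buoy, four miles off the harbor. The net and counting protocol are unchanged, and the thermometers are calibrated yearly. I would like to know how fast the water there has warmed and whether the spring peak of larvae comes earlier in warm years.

Fit temperature = month effect + b × year + error directly to your readings, allowing for autocorrelation. The slope b is your local warming rate.

When survey routes shift over decades toward colder or warmer water, the movement can cancel or exaggerate warming, and the sampled locations need comparing with a full regional grid. All your hauls come from one buoy, so that cannot happen here.

Go ahead and estimate each year's larval peak date, then regress it on spring temperature, including year to allow for a shared trend.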